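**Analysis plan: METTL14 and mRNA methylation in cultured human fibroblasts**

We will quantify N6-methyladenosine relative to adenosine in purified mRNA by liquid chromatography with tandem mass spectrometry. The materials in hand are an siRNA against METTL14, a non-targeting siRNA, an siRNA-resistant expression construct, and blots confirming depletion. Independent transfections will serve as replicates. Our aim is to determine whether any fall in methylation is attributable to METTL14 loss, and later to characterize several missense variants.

**Rationale.** METTL14 acts in a heterodimer with METTL3. Although our siRNA does not target METTL3, the available protein may be insufficient to support added METTL14. Restoring METTL14 alone could thus understate rescue. Our primary test of specificity will be co-expression of both subunits. Support for this choice comes from another complex in another system, so we will also test whether it is necessary here.

**Preliminary work.** We will blot soluble and total METTL14 expressed with and without METTL3. Both constructs will use the same promoter, and staining will verify that they reach the same cells. With METTL3 fixed, we will titrate METTL14 finely and carry forward the lowest dose giving full recovery.

**Groups.** Depleted cells will receive empty vector, resistant METTL14, METTL3, or both. Cells given non-targeting siRNA will receive empty vector, METTL3, or both, providing the baseline and overexpression controls. A separate METTL3 knockdown will test for a similar loss of methylation. All groups will be harvested together while depletion persists.

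**Comparisons.** Each add-back will be compared with both empty-vector groups. Using the methylation ratios, we will report the following with confidence intervals:

Fraction recovered = (add-back − knockdown) / (control − knockdown).

**Decision rules.** Recovery with the pair but neither single subunit will support a specific, partner-dependent effect. Recovery with METTL14 alone will indicate that endogenous partner suffices. Failure of METTL14 alone will not be classified as proof of off-target activity. If the pair also fails, specificity will remain unresolved pending checks of dose and expression.

**Secondary analyses.** These will proceed only after wild-type rescue succeeds. Catalytically inactive METTL3 will replace active METTL3 to test the requirement for catalysis. METTL14 variants will be compared at similar protein levels with METTL3 present. Because co-expression may mask instability, rescue will not establish that a variant is benign, and solubility and enzyme activity will be measured separately.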